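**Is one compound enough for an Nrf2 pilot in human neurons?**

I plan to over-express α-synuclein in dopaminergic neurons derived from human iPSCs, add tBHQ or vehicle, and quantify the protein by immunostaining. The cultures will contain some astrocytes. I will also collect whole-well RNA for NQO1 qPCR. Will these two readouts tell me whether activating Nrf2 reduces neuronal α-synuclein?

**Best answer**

Whole-well RNA comes from every cell present, so astrocytes can supply an NQO1 increase while the neurons do nothing. Your staining, meanwhile, will reflect both the pathway and the compound chosen to activate it.

That choice matters in embryonic mouse cortical neurons, which keep Nrf2 epigenetically repressed. Once trichostatin A (TSA) releases it, 250 nM CDDO-TFEA reduces over-expressed α-synuclein, yet 10 µM tBHQ has no detectable effect on it. This hasn't been established for human or dopaminergic cells, so test yours.

1. In astrocyte-free neurons, see whether 16 hours of TSA increases Nrf2 mRNA.
2. Titrate CDDO-TFEA, following SRXN1 in astrocytes for activation, and JUN and survival in pure neurons for toxicity.
3. Start from the mouse schedule of 8 hours in 1 µM TSA, then 24 hours in 250 nM CDDO-TFEA. Run TSA followed by tBHQ alongside, with single-drug and Nrf2-knockout controls.
4. Measure α-synuclein, HMOX1, NQO1, JUN and survival without astrocytes present.

Add the CDDO-TFEA arm now, and keep whichever activator reduces the protein without injuring your cells.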